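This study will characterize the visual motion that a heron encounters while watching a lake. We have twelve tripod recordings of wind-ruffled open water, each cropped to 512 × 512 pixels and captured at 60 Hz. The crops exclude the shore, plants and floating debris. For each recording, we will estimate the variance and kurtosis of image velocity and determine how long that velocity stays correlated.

Ripples resemble one another and continually change shape, so a small image patch can match the wrong ripple in the next frame. The resulting jumps would raise variance and kurtosis and weaken temporal correlations.

We will therefore run Kanade-Lucas-Tomasi tracking with a 129 × 129 window and one pyramid level, replacing the default 31 × 31 and three levels. The wide window pools many ripples, while the single level keeps distant matches out of reach. The forward-backward limit will be 8 pixels, because 0.25 could discard most trajectories.

Minimum-eigenvalue features will be seeded on many frames and followed for 32 frames in each direction. We will calculate v(t) = x(t+1) − x(t) and subtract the mean across all trajectories in a recording, since individual track means introduce artificial anticorrelation.

Because support for these settings is qualitative, we will first inspect overlays, velocity spikes and track survival at widths of 31, 65 and 129 pixels. Results will be reported as spatially averaged image motion, noting that retaining only successful tracks tends to understate variance and kurtosis.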